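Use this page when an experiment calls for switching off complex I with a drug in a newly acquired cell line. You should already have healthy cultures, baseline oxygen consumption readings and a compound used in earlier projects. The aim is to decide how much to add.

1. Titrate afresh, because requirements can shift roughly twentyfold between models for BAY 87-2243, though perhaps only twofold for EVP 4593. These estimates rest on few lines.
2. Measure respiration after optimized FCCP, subtracting the rotenone/antimycin rate, because basal respiration and growth can fall before blockade is complete.
3. Select the lowest concentration leaving almost none of the vehicle's corrected rate, since excess invites off-target effects.
4. Require unchanged 72-hour growth versus vehicle in isogenic complex I knockouts given pyruvate and uridine, because a dose's size cannot establish specificity.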